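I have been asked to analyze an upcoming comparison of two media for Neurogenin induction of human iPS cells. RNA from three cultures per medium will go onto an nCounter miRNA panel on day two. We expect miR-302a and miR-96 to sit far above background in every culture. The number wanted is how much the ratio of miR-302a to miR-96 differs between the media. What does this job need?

My first thought is miR-124. The panel can miss it in induced neurons even when qPCR suggests that it dominates, and every other share then comes out too large. That would matter if I were reporting percentages or naming the most abundant miRNA.

But I am dividing one well-detected miRNA by another. The total cancels, so a missing third species cannot move my answer, and any constant probe bias cancels between media. I will take the ratio from ordinary counts in each culture and compare the two groups, with no added qPCR.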